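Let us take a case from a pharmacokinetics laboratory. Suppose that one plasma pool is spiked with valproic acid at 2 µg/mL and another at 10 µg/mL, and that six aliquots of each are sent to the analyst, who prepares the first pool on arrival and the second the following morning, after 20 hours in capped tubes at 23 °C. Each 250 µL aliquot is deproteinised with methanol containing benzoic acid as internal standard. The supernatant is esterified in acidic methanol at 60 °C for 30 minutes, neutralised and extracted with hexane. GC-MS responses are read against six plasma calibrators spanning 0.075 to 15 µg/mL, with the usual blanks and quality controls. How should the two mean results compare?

Your two pools differ in standing time as well as concentration, so the question is whether 20 hours at 23 °C can remove an appreciable amount of drug from the second. Valproic acid is a saturated, branched carboxylic acid with no ester or amide to hydrolyse and no readily oxidised group. Its metabolism depends on enzymes and cofactors, chiefly in the liver, that plasma does not supply. Because your pools are spiked, they also contain no meaningful glucuronide that could release extra parent drug.

Physical loss deserves a thought, since the free acid is somewhat volatile. However, its pKa is about 4.8, so more than 99% is ionised at plasma pH, and much of it is bound to albumin. In capped tubes, evaporation and adsorption should be negligible. Any drift in pH or protein binding overnight should not matter, because methanol precipitation releases the bound drug. You would need a loss of roughly 10 to 15% to stand out from ordinary assay error, and I would expect a few percent at most.

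Preparing the pools on different days could also introduce a small difference in esterification or instrument response. The internal standard, plasma calibrators and quality controls are there to correct or reveal that, and both concentrations lie comfortably within the calibrated range. The more volatile methyl ester is formed only during preparation, so it plays no part in the overnight wait.

You should expect means close to 2 and 10 µg/mL, with the second about five times the first, within normal assay error. The 20 hours on the bench should have no meaningful effect, and no correction is needed.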